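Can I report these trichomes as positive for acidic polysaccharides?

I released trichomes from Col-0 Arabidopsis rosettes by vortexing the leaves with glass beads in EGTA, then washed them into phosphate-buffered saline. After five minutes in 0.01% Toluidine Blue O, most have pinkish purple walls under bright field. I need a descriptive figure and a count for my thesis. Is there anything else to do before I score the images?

The color in images like yours develops when dye enters the wall and binds acidic polysaccharides such as pectin. It therefore depends on access as well as on composition.

Access becomes a concern when Arabidopsis trichomes are released by gentle stirring. Those cells are mostly clear or faint after five minutes and need about an hour, so an early count can falsely suggest pectin loss. The likely reason, although it is unproven, is that undamaged walls admit the dye slowly.

You vortexed yours with glass beads. Trichomes handled that way generally stain within five minutes, just as you describe, so you can score the images you already have.

Count pinkish purple cells as positive, tally faint and clear cells separately, and divide the positives by the total examined. Give the isolation method, dye concentration and staining time in the legend. You can say that the walls contain acidic polysaccharides, consistent with pectin, but do not present the color as a measurement of how much they contain.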